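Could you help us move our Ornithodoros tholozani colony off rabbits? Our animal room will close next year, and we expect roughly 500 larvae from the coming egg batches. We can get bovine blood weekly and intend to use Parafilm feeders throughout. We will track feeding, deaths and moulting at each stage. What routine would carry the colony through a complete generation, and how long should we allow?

Your counts at every later stage come from the larvae that take a first meal and moult. Those who handle these larvae find that they feed poorly through membranes, so Parafilm throughout could halt the colony at the outset. Immerse the larvae instead. This supports successive generations of your species, at least from one source population, though it has not been shown to outperform membranes on equal terms.

First, keep the hatchlings in darkness at 25°C and 80% relative humidity, and schedule feeding for days 14–32. Ask your supplier for heparinized blood, confirm by PCR that it is negative for Borrelia, and use it within a week of collection.

On feeding day, pipette 100 µL into each 1.5 mL conical tube and put five larvae straight into it. Leave the tubes overnight in a water bath at 35°C, noting the duration. In the morning, take off the blood, give three washes of phosphate-buffered saline, and dry the larvae on tissue.

Put each engorged larva back in the incubator in its own tube, with two lid holes covered on the inside by breathable tape. Try the unfed ones again the following week. Expect fewer than a tenth to die on average, but tally engorgement, deaths and moults against everything you exposed. Run a few tubes early to estimate how many nymphs your 500 will provide.

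Your feeders come in at the nymphal stage. Extract lipids from acaricide-free dog hair with 2:1 chloroform and methanol, and coat the side of the film facing the ticks, letting all solvent evaporate in a fume hood before use. Stick to one hair source as a precaution. Give five ticks of the same stage an hour over 1.5 mL of blood at 37°C, pricking the film with a 23-gauge needle for first-stage nymphs.

Budget about 8–18 months for the generation, and start the coming larvae in tubes of blood.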